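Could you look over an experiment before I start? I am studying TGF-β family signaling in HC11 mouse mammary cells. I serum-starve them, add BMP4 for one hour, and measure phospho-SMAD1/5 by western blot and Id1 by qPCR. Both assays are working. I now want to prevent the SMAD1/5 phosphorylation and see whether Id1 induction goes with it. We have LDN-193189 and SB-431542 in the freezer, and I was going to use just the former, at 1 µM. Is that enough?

LDN-193189 alone falls short when TGF-β is the stimulus. In that setting some SMAD1/5 phosphorylation survives, perhaps through TGFBR1, and removing it takes an additional 0.125–0.25 µM SB-431542. Your ligand is BMP4, which signals through BMP type I receptors without needing TGFBR1, so go ahead with the single inhibitor.

Set up four conditions: vehicle, LDN-193189 alone, BMP4 with vehicle, and BMP4 with 1 µM LDN-193189. Add the drug about 30 minutes before the ligand, keep the solvent concentration equal throughout, and harvest protein and RNA at your usual hour.

Normalize the bands to a loading control and calculate the fraction remaining as (BMP4 with inhibitor − unstimulated) / (BMP4 alone − unstimulated). Expect a value around zero, with Id1 induction falling too. It may dip below zero if the drug also suppresses basal BMP signaling. Should a strong band persist, check the stock and your dilution first.

The SB-431542 can stay in the freezer, since it would inhibit another pathway without helping to answer your question.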